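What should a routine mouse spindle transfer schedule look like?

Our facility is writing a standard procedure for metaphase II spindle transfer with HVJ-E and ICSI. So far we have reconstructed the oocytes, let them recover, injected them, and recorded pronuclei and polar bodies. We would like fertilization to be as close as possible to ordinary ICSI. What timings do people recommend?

Your pronuclear counts arise from eggs leaving metaphase II arrest, and sperm is only one possible trigger. Aspiration and fusion can also activate them, HVJ-E notwithstanding. A recovery interval therefore allows some eggs to reach anaphase before injection, and these can later appear as fertilization failures.

Schedule ICSI first, on intact recipients and away from the spindle, with the exchange following immediately. Allow 5–10 minutes in low-dose cytochalasin B (1.2 µg/mL), then remove the resident spindle and pick up its replacement. Half of that karyoplast gets 40–60 seconds of HVJ-E, followed by 3–5 minutes pressed against the egg inside the zona. Finish with a thorough wash after fusion so that polar body extrusion can proceed. Size your groups so that no egg waits.

Normal fertilization, meaning zygotes with two pronuclei and a second polar body divided by reconstructed oocytes, can then roughly match ICSI alone. Reports from different labs disagree, however. Validate it in your strains by running both schedules and ICSI controls together, at the same time after hCG.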